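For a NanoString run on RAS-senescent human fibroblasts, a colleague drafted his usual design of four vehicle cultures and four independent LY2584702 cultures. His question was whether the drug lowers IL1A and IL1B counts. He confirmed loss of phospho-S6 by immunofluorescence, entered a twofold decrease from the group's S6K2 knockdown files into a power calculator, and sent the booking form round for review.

The twofold assumption needs replacing. S6K2 knockdown reduces cytokines with phospho-S6 nearly unchanged, while this inhibitor extinguishes the staining and leaves most IL1A and IL1B expression. He should provisionally expect a 20% decrease, or 0.32 log2 units, and pilot it, since the evidence covers one fibroblast model.

With σ as the within-group standard deviation of normalized log2 counts, he needs about 19(σ/0.32)² + 2 cultures per arm for 80% power at two-sided α = 0.025. At σ = 0.4, that means 32. Otherwise, he should aim to exclude a large effect with a confidence interval.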